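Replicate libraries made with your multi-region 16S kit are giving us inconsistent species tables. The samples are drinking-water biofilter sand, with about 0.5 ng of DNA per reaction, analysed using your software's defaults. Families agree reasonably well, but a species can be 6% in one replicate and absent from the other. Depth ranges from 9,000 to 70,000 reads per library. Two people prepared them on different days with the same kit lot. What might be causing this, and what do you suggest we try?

The likeliest cause is unstable assignment among closely related species. Biofilter sand contains many organisms without an exact database match, so small differences in reads can move the same population from one reference to another. That would explain why families agree, and uneven depth can worsen it by leaving a distinguishing region poorly covered.

To check, take a few species that vanish and see whether a close relative gains about the same amount in the other replicate. Then compare the underlying sequence variants in each region. If those agree while the names change, the problem is assignment. Subsample your deepest library to 9,000 reads several times and reanalyse it to see how much depth alone contributes. Report species that swap as a group or at genus level, and aim for at least 10,000 reads per region.

If the variants themselves come and go, I'd suspect too little amplifiable template. In principle, 0.5 ng is around 100,000 bacterial genomes, far too many to lose a 6% species by chance, but sand extracts can contain inhibitors and nonbacterial DNA. Run 16S qPCR on neat and tenfold diluted extract. A shift well below 3.3 cycles indicates inhibition and calls for a cleanup. If copy numbers are low, extract more sand and use 2 to 5 ng where possible, pooling triplicate PCRs.

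The third possibility is a difference between preparation days. Species confined to one batch, especially if also in its blank, suggest contamination, so replace the water and working aliquots. One region being consistently weak in a batch points to PCR or bead cleanup differences, so compare cycling and bead ratios.

For the next run, have both people prepare duplicates from one extract, alongside a blank and a mock community at matching input, and quantify the libraries before pooling evenly. If names still swap despite matching variants, full-length 16S or shotgun sequencing is the better route to species.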